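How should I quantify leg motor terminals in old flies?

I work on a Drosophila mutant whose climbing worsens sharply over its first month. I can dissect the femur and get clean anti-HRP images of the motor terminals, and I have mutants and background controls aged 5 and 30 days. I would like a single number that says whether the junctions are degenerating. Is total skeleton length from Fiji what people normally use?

Score the percentage of HRP-defined boutons that still contain synaptic markers. Co-stain for Synapsin and dPak, locate the boutons using only HRP, and then work out 100 × positive boutons / all boutons separately for each marker. Take your intensity cutoffs from the young controls and leave them unchanged. Always image the same muscle region to the same depth.

Skeleton length tells you how much neuronal membrane is present, including branches whose synapses have decayed. On the flight muscles of aging, flight-impaired mutants, it frequently rises or stays flat while marker retention drops. Its direction also depends on the background and the genetic manipulation, so a full-sized skeleton is no assurance of health.

Applying this to legs is an extrapolation. Try a few animals first to check that both antibodies penetrate and label young boutons, and to see which way length moves. Then test genotype by age, keeping length as a two-sided secondary result. A steeper marker decline in mutants points to faulty maintenance, though it would not prove that this causes the climbing problem.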